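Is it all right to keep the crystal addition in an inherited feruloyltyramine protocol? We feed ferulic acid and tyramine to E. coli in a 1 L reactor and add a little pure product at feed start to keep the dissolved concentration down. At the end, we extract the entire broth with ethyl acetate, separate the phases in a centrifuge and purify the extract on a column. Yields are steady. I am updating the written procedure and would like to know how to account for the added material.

Yes, keep it. Seeding this conversion becomes a concern when you collect the precipitate directly from the culture on a coarse filter that passes cells. Seeded broth can clog such a filter, so in that process you would let the product nucleate by itself. You extract the entire broth, which dissolves the particles. No cake ever forms, and its permeability cannot affect your recovery.

Add the usual weighed dose at feed start and record its purity. At harvest, dissolve a well-mixed broth sample in pH 11 buffer and assay it promptly. The amount newly made equals the dilution-corrected concentration times the final broth volume, minus the amount of product added as seed. Extract as usual, and assay the remaining aqueous phase and any interface solids to confirm that extraction is complete.

The seeds should hold supersaturation down and may help respiration recover, although the evidence for that is modest. Do not expect them to raise the titer or abolish the initial respiration dip. Keep watching CO2 output and residual substrate, and carry on with your protocol.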